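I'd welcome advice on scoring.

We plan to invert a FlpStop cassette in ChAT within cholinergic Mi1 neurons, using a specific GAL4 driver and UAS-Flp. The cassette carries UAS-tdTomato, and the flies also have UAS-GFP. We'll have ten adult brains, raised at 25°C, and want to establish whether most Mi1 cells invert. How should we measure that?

A reporter housed inside a gene makes me pause, because a signal with requirements of its own can hide real events. T cells, for example, can recognise healthy tissue without making the cytokine being measured, probably because that takes a stronger stimulus.

For FlpStop, the trouble apparently needs a silent host gene, as with Gad1, which gives no red Mi1 cells. But cholinergic neurons express ChAT, and this pairing labels well.

So just count. Take confocal stacks and divide red-and-green cells by all green cells in each brain. Expect roughly 70–95%. Red cells have inverted, so a fraction above half answers your question.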